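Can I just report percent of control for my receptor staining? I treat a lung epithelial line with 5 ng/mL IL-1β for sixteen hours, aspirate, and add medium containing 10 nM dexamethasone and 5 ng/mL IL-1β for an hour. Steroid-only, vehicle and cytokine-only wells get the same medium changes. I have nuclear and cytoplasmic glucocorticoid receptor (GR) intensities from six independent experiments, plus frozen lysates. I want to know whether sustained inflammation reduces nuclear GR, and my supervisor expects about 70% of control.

The usual approach is to divide by the steroid-only signal and compare with the expected effect. Its flaw appears when the expectation comes from continuous exposure but the protocol removes the cytokine before the steroid challenge. Inhibition seems to need both earlier exposure and ongoing signaling, so washed cells can look much like controls.

Your challenge medium contains IL-1β at the overnight concentration. That makes your exposure continuous, so your supervisor's expectation is reasonable and you can proceed as planned.

1. Subtract background and average the nuclear intensities for each condition within each experiment. Your sample size is six, however many cells you imaged.

2. Confirm that steroid alone raised nuclear GR above vehicle. Look at the cytokine-only wells to see whether IL-1β shifted the baseline.

3. For each experiment, calculate 100 × nuclear intensity with cytokine and steroid / nuclear intensity with steroid alone.

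4. Plot all six percentages and report their average with a confidence interval. For a test, a paired comparison of the log-transformed experiment means is suitable.

5. Show nuclear and cytoplasmic intensities separately, and blot your lysates for total GR. A nuclear decrease without a cytoplasmic increase could involve receptor loss as well as altered transport.

6. If you find a decrease, confirm it by fractionation and immunoblotting, titrate the cytokine, and check for reversal with 1 µg/mL IL-1 receptor antagonist.

7. If you also want to claim functional steroid resistance, measure several target genes. Induction of FKBP51, TTP and IRF8 can fall while GILZ and DUSP1 are spared at this steroid dose.

Treat 70% as a rough guide, since it rests on limited evidence and your line may differ. Your own interval will show how large the effect is in your cells. In the methods, state that IL-1β was present during both incubations.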